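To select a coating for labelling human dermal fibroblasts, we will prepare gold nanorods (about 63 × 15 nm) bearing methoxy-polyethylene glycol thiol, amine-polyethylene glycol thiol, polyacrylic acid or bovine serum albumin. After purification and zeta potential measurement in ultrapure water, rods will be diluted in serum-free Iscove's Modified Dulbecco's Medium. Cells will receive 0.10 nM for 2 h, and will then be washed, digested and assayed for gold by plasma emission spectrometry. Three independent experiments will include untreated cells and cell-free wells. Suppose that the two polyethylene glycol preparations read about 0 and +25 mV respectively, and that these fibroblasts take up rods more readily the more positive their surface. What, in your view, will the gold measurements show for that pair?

My first thought is whether the charge difference measured in water will survive in the medium. Salt will screen the amine-bearing rods, so their zeta potential will fall below +25 mV, but most of the amines will remain protonated and able to interact with the cell surface at close range. To erase the contrast, something would have to cover or neutralise them almost completely. Serum proteins could do much of that, but this medium is serum-free. Its amino acids and small anions bind weakly, and two hours of cell secretion should supply little protein to a surface that polyethylene glycol already protects. I expect the difference to shrink but keep its direction. Both coatings should also keep the rods dispersed.

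I also wonder how much measured gold will really be inside cells. Digestion counts rods stuck to membranes or plastic too, and the positive rods will probably stick more. The cell-free wells estimate the plastic contribution. Membrane binding could exaggerate the apparent internalisation, but it favours the same rods that these cells take up more readily, so it should not reverse the ranking.

I therefore expect clearly more gold per cell with amine-polyethylene glycol than with methoxy-polyethylene glycol. The methoxy rods should give a low reading, possibly near the untreated background or detection limit, so a fold difference may be poorly defined. I would report the result as cell-associated gold and favour the amine coating of this pair for labelling.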